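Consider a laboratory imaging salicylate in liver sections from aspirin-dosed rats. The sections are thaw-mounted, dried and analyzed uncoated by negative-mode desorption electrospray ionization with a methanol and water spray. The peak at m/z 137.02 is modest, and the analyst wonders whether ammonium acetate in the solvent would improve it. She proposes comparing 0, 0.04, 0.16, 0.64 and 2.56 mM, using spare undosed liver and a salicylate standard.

In desorption electrospray, charged droplets wet the section, dissolve compounds from its surface and carry them toward the inlet. Intensity depends on extraction and on ionization from liquid. A dissolved salt usually changes these gradually over a broad concentration range, with suppression at higher levels.

A widely spaced screen is risky in a different circumstance, when peracetic acid is added to sprayed norharmane for MALDI. There, salicylate signal tracks the size and uniformity of the matrix crystals. It changes little at 1 mM, improves near 5 mM and falls below the plain control by 10 mM, so close steps and crystal inspection are needed. These liver sections, however, are analyzed uncoated. There is no matrix to crystallize, and the proposed fourfold series is appropriate.

1. Deposit equal droplets of salicylate standard on undosed sections, at a level that does not saturate the response, and let them dry. Prepare three for each solvent, since acquisition depletes the spot.
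2. Fix the solvent flow, gas pressure, voltage, sprayer geometry and stage speed.
3. Run the plain solvent first, followed by increasing salt concentrations. Flush the line and let the spray stabilize at each change.
4. Rinse thoroughly and repeat the plain solvent on fresh spots to check for drift.
5. Divide each condition's mean intensity at m/z 137.02 by the plain solvent mean. Compare the background on neighboring unspotted tissue as well.
6. Take the lowest concentration that performs as well as the best within replicate error. If none beats the control, keep the original solvent.
7. Image a dosed section and check that its features remain sharp. Confirm salicylate by fragmentation from 137.02 to 93.03, and check undosed liver for interference.

Once these checks pass, the analyst can image the remaining sections with the chosen solvent.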